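Can adding more of a compound lower its reading? It can when soap-like molecules are tested for binding to bacterial lipids by displacing a fluorescent dye. The glow rises with dose and then declines, probably because mixed clusters capture and dim the dye. Wherever material can collect into an unavailable form, an upward trend may reverse.

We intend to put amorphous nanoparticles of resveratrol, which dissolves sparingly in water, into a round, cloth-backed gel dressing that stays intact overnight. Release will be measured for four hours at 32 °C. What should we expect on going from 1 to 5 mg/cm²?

This plan also extends a trend into crowded conditions. Loading stands for the dose, and escaping resveratrol for the glow, although here any loss would be real delivery forgone. Predicting a rise could overstate the dose severalfold.

Even unchanged release is not a safe minimum. Slowly disintegrating films of amorphous curcumin nanoparticles can release less total drug at higher loading, probably through internal precipitation. For resveratrol this is a suspicion, to be settled as follows.

1. Cast dressings at 1, 3 and 5 mg/cm², and use enough medium to dissolve the whole dose.
2. Assay early samples with minimal dilution, and plot both percentage and mass released per area.
3. If released mass falls, test a faster-disintegrating matrix at full loading. For curcumin, hydroxypropyl starch restores release, while a plasticizer swap and additives useful at low loading do not.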